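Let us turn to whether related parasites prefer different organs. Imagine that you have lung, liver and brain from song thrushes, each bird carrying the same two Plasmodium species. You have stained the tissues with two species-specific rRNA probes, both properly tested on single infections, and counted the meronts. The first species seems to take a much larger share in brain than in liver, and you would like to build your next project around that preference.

You would see the same pattern if the second probe missed meronts in those brains, and passing single-infection tests doesn't exclude that. So, for every organ of every bird, stain the adjacent section with a genus-wide probe and compare matching areas. Suppose it shows fifty meronts, while your species probes show fifteen and five. You must report thirty as unassigned. Your apparent 75 percent could be anything from 30 to 90, even assuming just two species, equally visible to the genus probe. Pursue organ preference only if the organs' ranges stay apart after allowing for sampling error.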